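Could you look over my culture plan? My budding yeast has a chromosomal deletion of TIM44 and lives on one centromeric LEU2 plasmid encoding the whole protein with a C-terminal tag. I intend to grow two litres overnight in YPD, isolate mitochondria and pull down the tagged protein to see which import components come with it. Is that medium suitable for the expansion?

Yes, go ahead with YPD. Rich medium is a problem when yeast lives on two overlapping, plasmid-borne halves of Tim44. Full-length protein can then reappear after one nonselective night, and staying alive no longer requires both halves. Your plasmid carries the only copy of the gene, and that copy is already intact. A cell that loses it cannot keep growing, so viability maintains exactly the construct you want to study. Inoculate from a fresh colony, expand overnight, isolate the mitochondria and run the pull-down with your usual untagged control.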